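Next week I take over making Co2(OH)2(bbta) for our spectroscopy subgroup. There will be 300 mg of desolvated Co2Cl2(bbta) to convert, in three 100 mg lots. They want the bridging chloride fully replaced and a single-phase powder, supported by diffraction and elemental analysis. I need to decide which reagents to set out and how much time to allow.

Ordinarily I would use aqueous KOH and stop when the chloride was gone, but with this framework that can leave significant Co(OH)2 in the powder. The framework reflections would still be there to reassure me. I know this only from limited diffraction evidence, and it isn't consistent between labs, so I'll inspect each of my lots.

Ammonia takes out essentially all the chloride with little Co(OH)2, so that is my base. Each lot gets 100 mL of 1 M aqueous ammonia for 24 hours at room temperature, followed by filtration and two more fresh soaks. That makes 900 mL altogether. Next come three days in water, replaced daily until pH paper no longer reads basic. I'll filter, rinse with methanol and dry for 12 hours at 160 °C under vacuum. I should allow about a week.

I'll suppress cobalt fluorescence when collecting the patterns and look specifically for Co(OH)2. I expect none to show, with chlorine below about 0.01%, and I'll hand over under nitrogen every lot that passes both tests.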